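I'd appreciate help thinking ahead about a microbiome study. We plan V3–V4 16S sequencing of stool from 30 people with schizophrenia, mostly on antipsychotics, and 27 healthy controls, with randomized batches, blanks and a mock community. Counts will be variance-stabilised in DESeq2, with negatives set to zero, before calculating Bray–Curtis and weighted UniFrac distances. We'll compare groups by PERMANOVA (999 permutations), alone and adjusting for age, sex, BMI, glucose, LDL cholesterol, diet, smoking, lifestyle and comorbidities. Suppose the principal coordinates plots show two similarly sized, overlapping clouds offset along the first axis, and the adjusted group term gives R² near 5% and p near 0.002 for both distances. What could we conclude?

Suppose our conclusion turned out wrong even though the blanks and mock community looked perfect. Where could that happen? One place is PERMANOVA itself, which can respond to unequal spread as well as to a shift in centre. For spread to explain our result, we would need a substantial dispersion difference, and the test is fairly robust to that with groups as balanced as 30 and 27. We also see similarly sized clouds that are displaced from each other. Two axes don't show everything, so we can check dispersion on the full distances, but it is an unlikely explanation.

Next we go back to the transformation. Stabilising counts and clipping negatives gives rarer taxa more weight and does not fully remove the effect of depth on detection. To create this offset, depth would have to differ consistently between groups. With randomized batches, we have little reason to expect that, and the read totals will tell us.

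The step that no laboratory control sees is recruitment. Most patients take antipsychotics and the controls don't, so treatment and diagnosis are nearly the same variable. These drugs can affect gut transit and bacterial growth, and adjusting for BMI, glucose and lipids does not remove those routes. They could plausibly account for much of an effect this size. That limits what we can say about its cause, while leaving the difference between the groups real.

We could therefore conclude that average stool community composition differs modestly between these mostly medicated patients and healthy controls, beyond what the measured covariates explain. Group accounts for about 5% of the variation in the distances, against roughly 2% expected by chance at this sample size, which fits a real shift with considerable overlap. We could not conclude that schizophrenia itself causes the shift, that microbes cause the illness, or that the profile is diagnostic. Separating illness from treatment would need unmedicated patients.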